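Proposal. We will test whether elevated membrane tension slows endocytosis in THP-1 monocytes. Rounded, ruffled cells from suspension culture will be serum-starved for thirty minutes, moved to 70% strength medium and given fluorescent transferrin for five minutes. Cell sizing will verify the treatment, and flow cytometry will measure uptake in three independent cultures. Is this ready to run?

Review. The treatment is verified by a dimension, while the claim concerns a force. One is a poor guide to the other in any crumpled sheet, which can spread a long way before it begins to resist.

These monocytes should gain at most about 43% in volume, and so 27% in area, which their ruffles might readily provide. Neutrophil-like cells can tolerate a larger expansion with no detectable increase in tether force, probably by smoothing out their folds. The evidence there is mixed between labs, and for THP-1 cells this is only a suspicion. If it holds, however, reduced uptake caused by diluted ions or cytoplasm would be reported as an effect of tension.

Please add a pilot first, because cells can enlarge and change their behaviour without becoming tenser. Measure tether force on the same lightly attached cells before dilution and during the five-minute uptake period, with isotonic exchanges as controls. Size the cells under the same attachment conditions. If force rises, proceed. If it doesn't, seek a stronger dilution that raises it without damage, or present the experiment as a test of hypotonic treatment.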